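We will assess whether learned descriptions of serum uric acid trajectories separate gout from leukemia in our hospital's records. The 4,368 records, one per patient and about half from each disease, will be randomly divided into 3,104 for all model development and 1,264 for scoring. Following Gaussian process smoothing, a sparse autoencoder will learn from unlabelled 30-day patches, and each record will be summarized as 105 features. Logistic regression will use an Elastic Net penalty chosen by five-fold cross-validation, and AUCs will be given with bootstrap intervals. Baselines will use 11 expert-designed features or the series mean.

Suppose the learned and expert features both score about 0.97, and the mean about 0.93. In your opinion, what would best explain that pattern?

An AUC measures how often a patient with one disease is ranked above a patient with the other, and it responds to any consistent difference between their records. The mean contains no information about temporal order, yet it ranks about 93% of pairs correctly. Most of the separation is therefore available from uric acid level alone. That is plausible, since gout usually involves sustained elevation, whereas treated leukemia often involves low values under allopurinol or rasburicase, interrupted by transient surges.

One possible concern is that 105 features let the classifier fit chance patterns. However, there are about 1,550 development records per class, or roughly 15 per feature, and the fit is penalized. More decisively, the 1,264 scoring records come from different patients and play no part in development. Chance patterns would lower their AUC rather than inflate it. Sampling uncertainty at 0.97 is roughly ±0.01, and a model with only 11 features reaches the same score, so overfitting is a poor explanation.

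A second question is what supplies the additional 0.04. If the records held nothing useful beyond their means, all three models should score near 0.93. The gain indicates further information, such as spread, spikes and rates of change. These also reflect treatment and testing schedules, because densely sampled admissions retain fluctuations that sparse outpatient records cannot show. Care patterns could account for a good part of the gain, which limits a purely physiological interpretation but leaves the discrimination in these records real.

The best explanation is that the diseases are readily separated by overall level, and that both richer descriptions capture additional, probably overlapping, information about variation over time, reducing misranked pairs from about 7% to 3%. The learned features match expert design on a fairly easy task with little room left for improvement. The pattern supports their usefulness in this hospital, without showing superiority to the expert features.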